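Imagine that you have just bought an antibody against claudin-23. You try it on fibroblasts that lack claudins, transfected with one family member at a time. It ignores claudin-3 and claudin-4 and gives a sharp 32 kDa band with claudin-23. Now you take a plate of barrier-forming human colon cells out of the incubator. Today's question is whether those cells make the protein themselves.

Most of you would load the two lysates side by side and look straight across at 32 kDa. If that spot were empty, you would call the protein absent and dismiss anything higher as background.

But claudins bind one another, and SDS does not always separate them. In colonic cells, claudin-23 can appear near 130 kDa, about four times the monomer mass. Your fibroblasts told you what the antibody recognizes. They could not tell you where the native protein travels.

So keep the membrane intact, and resolve, transfer and image everything from about 15 to 250 kDa. Load your colon cells beside a knockout, or compare a non-silencing control with two separate knockdowns. Grow them to the same maturity, because differentiation increases expression. Now ask which band fades when the protein is depleted. That is your band, however high it sits. Staining at the junctions should fade too.

Please do not memorize 130 as a universal number. Its support comes from a single line and antibody, and many claudins run as monomers. Repeat the check whenever your cells or protocol change.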